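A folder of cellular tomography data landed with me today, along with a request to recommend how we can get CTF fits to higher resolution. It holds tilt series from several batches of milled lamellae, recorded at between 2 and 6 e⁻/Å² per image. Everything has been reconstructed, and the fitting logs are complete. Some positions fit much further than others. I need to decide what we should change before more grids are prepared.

My first instinct is to blame shot noise and recommend the highest exposure. In this range, though, that should buy a better confidence score with about the same fitted resolution on untilted images. If depth smears the outer Thon rings by mixing defocus values, more electrons will not restore them.

So the column I am missing is local thickness. I can measure it in each tomogram and pair it with the image at zero tilt to the lamella plane, keeping score and resolution apart. A plot of resolution against thickness will show how thin we must go. Any comparison of exposures has to stay within matched thicknesses, because the batches may have been milled differently.

I expect to recommend thinner milling or thinner target areas, with roughly 180 nm as a tentative upper bound until the plot gives our own figure. A correlation cannot guarantee the gain, so I will remeasure thickness and fits on the next batch. I will make no promises about high tilts, where dose might still matter.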